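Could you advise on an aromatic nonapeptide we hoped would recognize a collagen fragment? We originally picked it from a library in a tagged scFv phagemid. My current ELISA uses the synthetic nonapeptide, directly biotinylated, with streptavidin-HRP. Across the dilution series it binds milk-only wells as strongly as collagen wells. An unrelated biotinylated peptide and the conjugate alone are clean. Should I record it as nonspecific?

Yes, under these conditions. A hydrophobic peptide can look falsely nonspecific while attached to p3 through a long tagged linker, and then it deserves a retest on three alanines. Your assay uses synthetic peptide, so that linker is absent and recloning would not explain this background.

Proceed with ordinary troubleshooting. Titrate the peptide on bare plastic, milk and a different blocker, each with and without collagen fragment, keeping your current controls. If no condition reveals a reproducible preference for the target, move to another candidate.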